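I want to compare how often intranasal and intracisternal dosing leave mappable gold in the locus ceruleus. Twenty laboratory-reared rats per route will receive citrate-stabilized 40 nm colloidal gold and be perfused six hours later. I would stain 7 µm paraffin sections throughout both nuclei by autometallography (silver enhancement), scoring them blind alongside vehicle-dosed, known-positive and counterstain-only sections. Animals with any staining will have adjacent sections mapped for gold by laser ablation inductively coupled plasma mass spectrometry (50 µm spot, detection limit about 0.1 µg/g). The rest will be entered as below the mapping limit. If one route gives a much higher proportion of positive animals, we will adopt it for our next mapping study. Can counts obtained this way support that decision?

The gold has to survive processing, seed silver and then register in the mass spectrometer. Since unstained animals never get mapped, I first need to know whether mappable gold could escape the stain.

Over six hours, 40 nm particles may acquire protein coats, aggregate or enter lysosomes, but they should remain metallic and able to catalyze silver deposition. Perfusion and embedding could wash out free particles, but those would also be unavailable for mapping in paraffin. A failed developer would show on the known-positive sections.

Could the stain be less sensitive than the map? A 50 µm spot through 7 µm of tissue samples about 14 ng, so 0.1 µg/g means about 1.4 fg of gold. One particle weighs about 0.65 fg. Mapping therefore needs roughly two particles per spot, while silver enhancement can reveal one. With sections taken throughout both nuclei, entering unstained animals as below the limit seems reasonable to me.

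In the other direction, silver can deposit on mercury or bismuth compounds, and pigment can mimic grains. Laboratory rearing, vehicle controls and counterstain-only sections address these, and mapping establishes the element. An isolated particle might stain without any appearing in the adjacent section, but such an animal would fairly count as offering little to map.

The locus ceruleus borders the fourth ventricle, so a spot could straddle gold on the ventricular surface. However, the neighboring stained section resolves that location much more finely, so I already have the means to tell them apart.

Finally, twenty rats per route gives a standard error of at most about 16 percentage points on the difference. That is too coarse for a modest advantage but adequate for something like 15 versus 5.

The counts of mapping-confirmed animals can support this choice of route, and I would go ahead as planned.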